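"Saturating repressor" is easily misread as "no expression". In engineered E. coli, T7-family promoters continue producing protein however much repressor is supplied, possibly because polymerase gets in just after DNA replication. A model that omits this leak predicts too little output, especially from strong promoters.

Similarly, mouse fibroblasts immortalised with large T are said to lack the damage regulator p53. Intense, prolonged DNA damage nevertheless turns on its target genes, probably by activating enough of the inhibited protein. In both, suppression is mistaken for absence.

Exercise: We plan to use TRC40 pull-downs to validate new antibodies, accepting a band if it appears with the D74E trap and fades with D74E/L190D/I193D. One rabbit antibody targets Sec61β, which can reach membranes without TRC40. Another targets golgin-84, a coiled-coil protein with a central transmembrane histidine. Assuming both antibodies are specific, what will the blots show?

Solution: The negative sample is made by hindering an activity, so whatever survives will be read as an artefact. The aspartates stand where the repressor and large T stood, and continued capture could make us reject a good antibody. The resemblance doesn't tell us which band will survive, which must be known from TRC40 itself.

Sec61β will fade despite its backup routes, while golgin-84 will stay at least as strong. The substitutions change selectivity, retaining golgins with a central anchor histidine, perhaps through their negative charge. Inspect each target's anchor, and add D74E/L190K/I193K before dismissing a persistent band as unrelated to groove binding. Relative to bait, genuine golgin-84 should fall in that lane.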